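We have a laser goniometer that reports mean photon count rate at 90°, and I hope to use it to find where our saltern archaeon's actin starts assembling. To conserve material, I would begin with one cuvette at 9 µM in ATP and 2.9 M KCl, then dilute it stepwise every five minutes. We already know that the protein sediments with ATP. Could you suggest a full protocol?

Use separate tubes, and test whether they need PEG before making the series. Low-micromolar haloarchaeal actin may give no polymer signal despite sedimenting well, leaving your titration without a bend. Crowding can reveal assembly, but the resulting bundles may disassemble too slowly to follow five-minute dilutions.

1. Establish the stock concentration. Use a BCA assay if the protein lacks tryptophan.
2. Put a number on your sedimentation result. Give several concentrations 2.5 mM MgATP, without PEG, for three hours at 37 °C. Pellet at roughly 436,000 × g for 30 minutes, plot pelleted against total protein and note the x-intercept.
3. Prepare nucleotide-free protein in 2.9 M KCl containing 5 mM MgCl₂, 0.2 mM EGTA, 0.5 mM TCEP and 10 mM HEPES, pH 7.
4. Spend material on the crucial pilot. Incubate 9 µM protein and 3 mM MgATP with and without 17.6% PEG 8000, matching each with ADP and protein-free controls. Vary PEG until ATP counts are clearly elevated while ADP remains near background. If your laser detects assembly well without PEG, proceed without it.
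5. Examine the mixtures for crystals and account for the final KCl concentration, because PEG makes the salt less soluble.
6. Assemble independent reactions on both sides of the pelleting intercept, including several below it. Allow three hours at 37 °C.
7. Record mean counts at fixed laser power and attenuation. The fluorometer version uses 315 nm, so rely on your pilot to establish sensitivity at your wavelength. Measure some tubes again later to verify the plateau.
8. Remove the PEG blank contribution and fit counts = b + m·max(0, C − Cc), with baseline b, slope m, total protein C and critical concentration Cc.

Present this estimate and the pelleting intercept together as apparent values. They can agree closely, but the evidence covers only one protein, so your own comparison is the check on whether PEG has shifted the threshold.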